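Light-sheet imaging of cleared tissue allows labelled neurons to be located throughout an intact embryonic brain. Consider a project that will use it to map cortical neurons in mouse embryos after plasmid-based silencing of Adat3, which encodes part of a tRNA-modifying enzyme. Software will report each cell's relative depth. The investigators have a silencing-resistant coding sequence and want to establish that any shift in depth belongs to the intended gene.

Put active ADAT2 into the rescue mixture together with resistant ADAT3. These proteins form one enzyme, and the migration defect after Adat3 silencing comes from losing its catalytic activity. The pair restores normal positioning. ADAT3 alone does not, probably because available ADAT2 is insufficient. Imaging every cell in the hemisphere would only measure that failed rescue more precisely, making a specific defect look convincingly off-target.

Drive both subunits from neuronal promoters and deliver them with the silencing plasmid at embryonic day 14.5. Titrate ADAT3 with ADAT2 present, since too low a dose gives partial recovery. Fix the brains for clearing four days later, as migration delays can fade after birth.

The imaging series needs a non-targeting control and four silenced groups, receiving empty vector, ADAT3, ADAT2 or both. Two further groups, given ADAT2 or the pair without silencing, reveal any displacement due to overexpression. Calculate the fraction of cells in the upper cortical plate for each embryo.

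Accept the shift as specific when the pair returns that fraction to the control level, even while the ADAT3-only brains remain abnormal.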